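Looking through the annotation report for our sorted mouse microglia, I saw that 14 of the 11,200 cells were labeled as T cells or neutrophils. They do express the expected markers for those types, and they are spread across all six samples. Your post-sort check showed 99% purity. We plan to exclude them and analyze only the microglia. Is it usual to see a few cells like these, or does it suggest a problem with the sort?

Yes, this is usual, and it does not suggest a problem with the sort. Fourteen of 11,200 cells is about 0.13%, comfortably within what you would expect at 99% purity. Their spread across all six samples also fits ordinary low-level carryover.

Small numbers of T cells and neutrophils are present in most brain preparations, coming from residual blood, the meninges or the choroid plexus. Both express CD45, and neutrophils also express CD11b, so an occasional one passes through a microglia gate. Since they show the expected markers, the labels are very likely correct.

Go ahead and exclude them. Remove them by their annotation labels, then rerun variable gene selection, PCA and clustering on the remaining 11,186 cells. Expect essentially the same biology, although cluster numbers and the UMAP layout may shift. If you have already run the downstream analysis, losing so few cells is very unlikely to change your conclusions. There is no need to repeat the sort or tighten the gates, which could cost you activated microglia with higher CD45.

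When you subset, select by removing those two labels and avoid imposing a cutoff on P2ry12 or Tmem119. Genuine microglia can lack counts for either gene through dropout, and both fall with activation, so a cutoff could discard cells you care about. Keep the unfiltered object and the 14 barcodes so that the step is easy to reproduce.

For the methods, you could write: "Post-sort purity was 99%. Fourteen of 11,200 cells (0.13%), distributed across all six samples, were identified as T cells or neutrophils by marker expression and excluded from further analysis."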